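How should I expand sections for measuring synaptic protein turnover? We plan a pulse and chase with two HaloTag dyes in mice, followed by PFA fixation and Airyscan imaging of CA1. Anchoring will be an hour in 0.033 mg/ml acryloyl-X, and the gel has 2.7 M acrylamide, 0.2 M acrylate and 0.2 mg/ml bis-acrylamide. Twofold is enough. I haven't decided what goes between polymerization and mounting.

Best answer: Start by asking what keeps your signal in the sample. A reporter with no attachment of its own stays only as long as the molecule it rides on, so anything that loosens that molecule can lower the reading.

Both your dyes ride on protein, which is exactly what the customary protease or hot SDS step attacks. You could underestimate both the old and the new pool. The size of the loss is unknown, and I wouldn't assume that it cancels in a ratio.

Fortunately, you can skip softening with this recipe. Polymerize at 37°C for an hour, trim the excess gel, and put the sections straight into pure water for three washes of an hour each. They should reach about twofold, probably limited by the light anchoring, low acrylate and intact tissue together. PBS would give less expansion and cost you resolution.

Water hasn't worked for every lab, and unsoftened brain can crack in a different gel, so try one section first. Image it before and after, measure landmark distances, and look for cracks or warping. Compare background-subtracted fluorescence summed over matched regions, because the eightfold gain in volume dims each voxel even if all the dye stays.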